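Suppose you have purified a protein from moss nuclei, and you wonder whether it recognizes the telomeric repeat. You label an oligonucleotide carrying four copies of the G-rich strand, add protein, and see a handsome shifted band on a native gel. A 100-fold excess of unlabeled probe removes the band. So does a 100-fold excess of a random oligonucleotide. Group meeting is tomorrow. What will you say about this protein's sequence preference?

Say that it is undetermined. The protein binds DNA, including unrelated DNA in excess, yet it could be strongly selective.

With limiting protein and saturating probe, the signal left is about 1/(1 + x/r). Here x is the fold excess, and r is the competitor's dissociation constant, or Kd, over the probe's. Put in 100 and 10. A tenfold worse ligand erases nine tenths of your band! And notice what you never offered: the C-rich strand, which might bind far more tightly.

So make each strand separately, the duplex, and scrambles of matching length and composition. Vary the repeat count at fixed length, too. Immobilize the biotinylated DNAs at equal, low density and titrate protein by surface plasmon resonance, checking that any tag alone does not bind. Fit equilibrium response against protein concentration P using R = Rmax × P/(Kd + P), and compare apparent Kd values.

How often gels hide selectivity is unclear, so let the panel decide. Similar affinities would let you say "nonspecific among these sequences."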